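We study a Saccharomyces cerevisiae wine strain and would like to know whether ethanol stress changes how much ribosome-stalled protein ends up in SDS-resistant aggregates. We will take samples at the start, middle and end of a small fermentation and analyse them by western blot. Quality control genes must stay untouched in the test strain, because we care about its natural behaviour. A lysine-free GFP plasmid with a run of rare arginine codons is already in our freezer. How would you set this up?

I would leave that plasmid frozen. Its product can escape Ltn1 and gain alanine-threonine (CAT) tails, but GFP stripped of lysines accumulates poorly. Plain extracts could look aggregate-free throughout fermentation, whatever ethanol does.

Build on the Protein A ZZ domain, which remains plentiful without lysines. Add an HA tag, substitute arginine for each lysine using yeast-preferred codons, and check the junctions. Continue the reading frame through a hammerhead ribozyme into GFP, so that ribosomes stall on the cleaved message.

First express versions with a stop before the ribozyme, one with lysines and one without. Comparable bands show that your strain tolerates the carrier. Then test both stalling versions in unstressed cells. Clear at roughly 1,000 g for five minutes, boil in SDS and blot the stacking gel too. The lysine-free version should give a very slow aggregate smear, distinct from the tailed material near monomer size. Start fermenting only once you see it.

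The evidence is qualitative and may not transfer to wine strains, so pilot the carrier and ribozyme together.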